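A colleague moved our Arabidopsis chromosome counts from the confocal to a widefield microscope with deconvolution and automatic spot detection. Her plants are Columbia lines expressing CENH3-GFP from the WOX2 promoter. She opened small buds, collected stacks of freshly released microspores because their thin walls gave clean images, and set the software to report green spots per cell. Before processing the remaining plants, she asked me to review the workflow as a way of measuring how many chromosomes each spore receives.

The instrument can do the job, but the buds must change. She needs late uninucleate microspores.

Freshly released spores have no WOX2-driven signal yet. Like meiocytes and tetrads, they typically contain one green autofluorescent dot, which needs no transgene and persists until the mid-uninucleate stage. Deconvolution will sharpen that dot and the software will count it, so a normal spore with five chromosomes could be reported as having one. By the late uninucleate stage, the false dot has gone and labeled centromeres lie within a single decondensed nucleus.

I recommend this revised workflow:

1. Keep the WOX2 construct and the endogenous CENH3 gene, which the C-terminal fusion cannot replace. The 35S promoter gives no gametophytic signal, and LAT52 swamps pollen with fluorescence.
2. Image successive buds from a diploid reporter plant and a nontransgenic plant, using identical acquisition and processing settings. Choose the stage where the nontransgenic dot is absent and nuclear reporter dots are distinct. Experience varies between labs, so verify this window on the new microscope.
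3. Give the software only enlarged, vacuolate cells with one nucleus. Reject mitotic doublets and older pollen, where labeling is diffuse or tightly packed.
4. Capture the entire nuclear depth, aiming for three replicates of at least 100 spores. Inspect oversized or very bright spots by eye, since they may be merged centromeres.
5. Compare each line's full distribution with that of the diploid reporter control.

Most normal spores should score five, with roughly one in seven falling short. Extra dots are therefore good evidence of gain, whereas suspected losses need meiosis II spreads and a search for micronuclei in tetrads. Counts at or just under ten from a diploid suggest unreduced spores.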